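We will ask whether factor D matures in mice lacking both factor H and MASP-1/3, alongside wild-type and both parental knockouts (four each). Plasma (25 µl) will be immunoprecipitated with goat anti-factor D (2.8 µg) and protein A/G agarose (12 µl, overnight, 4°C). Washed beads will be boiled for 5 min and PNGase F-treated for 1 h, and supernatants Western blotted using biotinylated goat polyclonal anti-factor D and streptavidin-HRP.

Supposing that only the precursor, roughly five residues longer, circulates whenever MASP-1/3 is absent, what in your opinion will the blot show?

The blot should show deglycosylated factor D at roughly 25 to 26 kDa in every group. Wild-type and factor H knockout plasma will give the mature form, while the MASP-1/3 knockout and the combined knockout will give a slightly slower precursor band, with no mature band beneath it.

Mouse factor D is heavily glycosylated, and PNGase F collapses its broad signal into a sharp band. Five residues add only about 0.6 kDa, so the shift will be small and best seen in adjacent lanes on a long, high-resolution gel.

Boiling also releases immunoglobulin, whose light chains run near 25 kDa. To be mistaken for factor D, though, they would have to be recognized by the detection reagents. Streptavidin-HRP involves no anti-IgG secondary, the capture antibody carries no biotin, and a goat antibody against factor D should not appreciably bind goat or mouse IgG. Nor would light chains shift with MASP-1/3 genotype.

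The slower band in the combined knockout can therefore be read as pro-factor D, meaning that losing factor H does not bypass the need for MASP-1/3.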